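Producing a component doesn't ensure that it gets where it is needed. A two-part fluorescent NADPH sensor works in a tube, but with a long linker it fails to accumulate in mitochondria, despite a proper targeting peptide. Nobody knows why shortening the linker cures this.

Likewise, the RNA-targeting protein Cas13 can fail in the cytoplasm because its guides, as usually expressed, mostly stay in the nucleus. The obstacles differ, but both tools are functional and misplaced.

**Exercise**

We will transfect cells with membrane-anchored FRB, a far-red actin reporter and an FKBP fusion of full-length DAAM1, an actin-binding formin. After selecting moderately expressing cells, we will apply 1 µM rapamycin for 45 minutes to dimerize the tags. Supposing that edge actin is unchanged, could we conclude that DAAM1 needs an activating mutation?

**Solution**

The design confirms expression and takes location on trust, although absence and inactivity give the same blank result. DAAM1 has its targeting tag, like the sensor, and stays in the wrong place, like the guides. Actin apparently keeps it from the anchor. We would be declaring it switched off at a membrane it had barely reached.

DAAM1 must first be freed from actin. Apply 1 µM rapamycin plus 500 nM latrunculin A for about 15–20 minutes, imaging each minute until actin foci appear and the fusion reaches the membrane. Remove the latrunculin with three quick washes in warm rapamycin medium, and image immediately. Compared with cells pulsed and washed without rapamycin, expect more actin at the edge and less in the centre, with no mutation required.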